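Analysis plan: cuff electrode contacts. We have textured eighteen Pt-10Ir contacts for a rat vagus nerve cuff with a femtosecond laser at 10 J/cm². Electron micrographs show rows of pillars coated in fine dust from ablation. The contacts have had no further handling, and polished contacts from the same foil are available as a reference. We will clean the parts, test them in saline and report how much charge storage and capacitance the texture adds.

Cleaning will use a CO₂-snow jet. Just one minute of ethanol sonication can break 5–10 µm pieces from these pillars, lowering both endpoints while the texture still looks intact. Snow stabilizes the surface about equally and preserves more performance, although it removes pieces up to 2–4 µm.

We will spray at about 30° to the stage, imaging identical sites before and afterward at 1,000×, 5,000× and 20,000×. Missing features will be measured, and the mildest distance and duration that clear the nanoparticles adopted.

At least three contacts per condition, including uncleaned controls, will undergo 45 voltammetry cycles in phosphate-buffered saline (50 mV/s, −0.6 to 0.8 V against Ag/AgCl). Stable contacts must change much less than controls. We will compare micrographs directly, since height reconstruction is unreliable at this depth.

Only stable conditions will be ranked, using ∫|I|dt over one cycle and Randles-fit capacitance, each divided by geometric area. Uncleaned values partly reflect particles that later detach. The fragment sizes rest on limited imaging, so our own measurements take precedence. We will make no claim about implanted durability.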